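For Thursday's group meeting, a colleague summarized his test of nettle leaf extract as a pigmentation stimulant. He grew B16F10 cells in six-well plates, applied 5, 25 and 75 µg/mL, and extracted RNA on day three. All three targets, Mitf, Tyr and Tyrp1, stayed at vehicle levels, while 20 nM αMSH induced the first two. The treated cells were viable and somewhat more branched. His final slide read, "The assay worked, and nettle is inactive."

The slide claims more than the experiment supports. Melanocytes in skin receive αMSH from neighboring keratinocytes, but the nettle wells had no such supply. Had the extract strengthened the response to that hormone, these data could look exactly the same. The control wells offer no reassurance, since they were the only ones given a signal. The extra branching is another reason to look again.

Before shelving nettle, he should prime the cells with the largest αMSH dose that leaves expression, enzyme activity and pigment at baseline, titrating around 0.2 nM. Reusing 20 nM for this purpose could swamp the effect.

The repeat needs vehicle, priming alone, the positive control, and all three nettle doses both primed and unprimed. He should add the treatments simultaneously, harvest at 72 hours, and use priming alone as the 2^(−ΔΔCt) calibrator for primed samples. A dose-dependent increase that requires priming, backed by tyrosinase and melanin measurements, would make nettle a potentiator.

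Nobody knows how common that outcome is. Meanwhile, the slide should say, "Nettle does not induce these genes alone, and potentiation is untested."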